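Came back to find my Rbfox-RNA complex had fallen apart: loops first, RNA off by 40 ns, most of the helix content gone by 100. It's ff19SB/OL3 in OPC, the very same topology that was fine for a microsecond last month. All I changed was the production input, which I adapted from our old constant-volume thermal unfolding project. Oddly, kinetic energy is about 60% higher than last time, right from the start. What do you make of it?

You almost certainly carried over the unfolding temperature. Kinetic energy scales with absolute temperature, so a 60% rise with the same topology means about 480 K if last month's run was at 300 K. At constant volume the water stays at liquid density, so the simulation carries on normally while the complex melts.

Look at TEMP(K) in the output and temp0 in the input, where I'd expect something near 480 to 500. If temp0 is correct, look for nmropt=1 with an &wt TEMP0 block, which overrides it. A high tempi alone would only give a brief hot start with a working thermostat.

The safest fix is to go back to last month's production input and diff it against this one, since other unfolding settings may have come along too. Typical settings are temp0=300, ntt=3, gamma_ln=2 and ig=-1, with ntb=2 and ntp=1 for constant pressure, and ntc=2, ntf=2 and dt=0.002. Constant volume is also fine once the density has equilibrated.

Restart from your original equilibrated coordinates and velocities, with irest=1 and ntx=5. Don't use a restart from the hot run, because cooling won't reassemble the complex on any useful timescale. Check after 100 ps that temperature and kinetic energy match last month's, then let it run. Nothing here casts doubt on your topology or the earlier microsecond.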